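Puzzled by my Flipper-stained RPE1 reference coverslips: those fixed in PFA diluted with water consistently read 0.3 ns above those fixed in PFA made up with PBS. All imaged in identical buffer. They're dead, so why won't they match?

They probably differed before they died. Formaldehyde crosses membranes freely and gives little osmotic support, so PFA in water is effectively hypotonic and cells swell while fixing. Swelling raises Flipper's lifetime, and in cells stained alive that difference can survive fixation, so your imaging buffer won't necessarily undo it.

1. To confirm, stain sister coverslips alive, then fix them using one PFA stock in water, 0.5× PBS and 1× PBS. Lifetime should fall as salt rises. Check pH too, since the water version is unbuffered.
2. For new references, mix 10 ml of 16% methanol-free PFA, 4 ml of 10× PBS and 26 ml of water. Fix for 15 minutes at room temperature, keeping staining order and storage time constant.

Keep the PBS set meanwhile, and use a dye solution of known lifetime to track instrument drift.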